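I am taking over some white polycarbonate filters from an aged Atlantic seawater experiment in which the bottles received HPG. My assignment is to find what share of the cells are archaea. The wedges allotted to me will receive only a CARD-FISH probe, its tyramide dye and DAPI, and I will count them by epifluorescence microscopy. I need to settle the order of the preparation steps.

I'll embed in agarose first, as usual, to keep cells attached through permeabilisation and washing. The HPG gave me pause, because embedding ahead of a click reaction doubles background in this kind of water. If I were detecting HPG, I would click bare filters with picolyl azide and copper protectant. My wedges will never be clicked, however, so that concern doesn't apply. I'll coat them in 0.1% agarose, dry them, permeabilise, hybridise and develop the tyramide signal, then report probe-positive cells as a share of the DAPI count.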